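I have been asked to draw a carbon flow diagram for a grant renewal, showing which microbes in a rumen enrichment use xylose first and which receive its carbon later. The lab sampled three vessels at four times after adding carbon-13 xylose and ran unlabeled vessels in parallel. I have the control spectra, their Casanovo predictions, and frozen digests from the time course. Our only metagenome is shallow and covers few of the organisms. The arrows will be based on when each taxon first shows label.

Each prediction arises when software reads a fragment spectrum and proposes residues to account for it. Where fragments are missing, it may swap or replace residues while preserving total mass. Repeated measurements of one peptide can thus leave me with the right sequence and several impostors. If all enter the database, an impostor may take the spectrum and clear the decoy threshold. Throwing that hit away leaves a hole. In my diagram, such holes could make an early consumer appear late and reverse an arrow.

I therefore need to exclude doubtful sequences before they compete, which can yield more correct labeled peptides despite the smaller database.

1. I will take predictions from the control vessels, because sequencing tolerates about 5% carbon-13 but breaks down by 25%. Strongly labeled digests get an equal portion of unlabeled peptides before injection.
2. I will merge the predictions and build the database from those above 0.99.
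3. I will search the entries uncut at a 1% false discovery rate and obtain incorporation from MetaProSIP.
4. I will redo the entire search at looser and tighter thresholds, following reassigned spectra, because gains appear only on searching again. I will pick the threshold maximizing labeled peptides seen in two or more samples that match likely rumen organisms. This matters because 0.99 has little backing beyond simple communities and one software combination.
5. I will include an absent species' tryptic peptides at a foreign-to-target database ratio r. With E foreign and T target identifications, E(1 + 1/r)/(T + E) estimates the false proportion, ideally near 1%. It overlooks close variants, so I will record the fraction lacking any reference match too.
6. I will place peptides by lowest common ancestor, treating isoleucine as leucine, demand three replicated peptides per taxon, and check unassigned or unexpected labeled ones by similarity search.

Then I can order taxa by first labeling. The arrows will remain hypotheses, since timing alone does not prove transfer and rare organisms may be invisible.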